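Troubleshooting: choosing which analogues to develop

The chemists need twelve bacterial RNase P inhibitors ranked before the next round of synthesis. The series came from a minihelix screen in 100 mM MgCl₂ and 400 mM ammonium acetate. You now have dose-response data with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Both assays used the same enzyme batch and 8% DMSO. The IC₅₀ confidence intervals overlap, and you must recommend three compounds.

Likely cause: The solvent may have removed much of the activity you were trying to inhibit. DMSO tolerance can be near 30% with a minihelix in concentrated magnesium and salt, yet near 2% in the follow-up conditions. A weak signal gives uncertain IC₅₀ values. Extra replicates will not restore the rate, and percent-of-vehicle plots hide its loss.

Check: Using the mimic and its buffer, measure initial rates at 0, 0.5, 1, 2, 5, 8 and 10% DMSO. Divide by the rate at 0% and look for ratios close to one. Known limits come from only a few assays, so let this test decide. If 8% is harmless, keep it and look elsewhere.

Remedy: The required solvent percentage is 100 × highest dose / stock concentration. Strengthen the stocks until this is tolerated, or remake them from solid in PEG 200. Try 10% final PEG after checking solubility and enzyme tolerance. Repeat the curves in the linear phase with a solvent-free control.

Decision: Rank from the repeated curves, since minihelix potencies may not transfer. Before commissioning synthesis, confirm the leaders by gel, direct binding and substrate displacement, and check whether they merely bind the substrate RNA.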